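To trace a neuron's branches, anatomists steep brain in Golgi-Cox metal salts. But unfixed, thawed human tissue still contains working enzymes, and in a warm bath it digests itself, probably ahead of the advancing stain. Warming a poor preparation makes it worse.

Ecologists measuring sediment respiration poison their samples with mercury before storing them. Sometimes, for reasons unknown, metabolism carries on, and labelled carbon dioxide made on the shelf gets counted as part of the experiment.

Neither sample has stopped reacting.

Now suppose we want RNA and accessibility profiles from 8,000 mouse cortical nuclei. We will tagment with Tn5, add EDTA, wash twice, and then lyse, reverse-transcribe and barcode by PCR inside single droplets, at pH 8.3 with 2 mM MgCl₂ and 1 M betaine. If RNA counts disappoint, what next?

Again we have a supposedly finished reaction facing a long wait, and better conditions may restart it. Like the microbes, some Tn5 probably outlasts its stop, along with free adapters. Like warmth, magnesium helps and harms. Going to 4 mM gains RNA, but the fraction of accessibility reads in peaks falls, apparently through fresh cutting and stray priming. You risk losing faint regulatory sites.

We can't chill this reaction, so we distract the leftovers. Use 4 mM, with 1 µM unamplifiable decoy DNA and 0.5 µM 3′-blocked oligonucleotide complementary to the adapter. Those are final concentrations, and both go in before encapsulation. Then check both libraries: you should keep the extra RNA, with the peak fraction back near its 2 mM level.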